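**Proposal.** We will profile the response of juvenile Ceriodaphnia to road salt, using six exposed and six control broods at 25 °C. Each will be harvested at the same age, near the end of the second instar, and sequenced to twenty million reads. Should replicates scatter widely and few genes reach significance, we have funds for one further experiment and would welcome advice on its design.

**Review.** The design lets elapsed time stand in for physiological state. Ahead of a major bodily change, that substitution can fail, because some animals have switched on a large preparatory program while their contemporaries have not. Here, preparation for molting could scatter replicates enough to bury the salt response. If salt also slows development, genes that decline toward the molt would appear induced, and extra replicates would preserve the error.

In Daphnia pulex, broods matched for age and instar can occupy distinct molt sub-stages, unevenly shared among treatments and more influential than predator cue. For Ceriodaphnia this is only a suspicion, but you can check it before spending anything.

Plot the first experiment's principal components from about 500 highly variable genes, and color broods by the counterparts of the Daphnia premolt markers kkv and nvd1. If clusters follow both markers, compare treatments within clusters and adjust for a phase score built from those genes. Then spend the reserve on individually sequenced broods, with spares to allow matching, and add a harvest shortly after the molt.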